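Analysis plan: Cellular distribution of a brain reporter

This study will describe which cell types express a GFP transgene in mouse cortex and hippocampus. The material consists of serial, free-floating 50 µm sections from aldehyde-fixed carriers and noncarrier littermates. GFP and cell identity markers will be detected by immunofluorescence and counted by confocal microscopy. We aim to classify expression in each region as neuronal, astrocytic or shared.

GFP is not equally detectable in all cell types after aldehyde fixation. Neurons can stain intensely while expressing astrocytes fall below threshold, probably because epitope masking matters more in dim, finely branched cells. A routine stain could therefore misclassify shared expression as neuronal while passing background and penetration checks. No cell type will be declared negative until heated and unheated tissue have been compared.

**Pretreatment.** Adjacent sections from every carrier and noncarrier will be allocated to two arms and washed. One arm will receive 0.1 M Tris at pH 8.0 with 50 mM glycine, at 80°C for 15 minutes, followed by cooling and a 0.1 M phosphate buffer rinse. The other will remain unheated.

**Labeling.** All antibody and blocking incubations will be at 4°C. Blocking will last 12 hours in phosphate buffer containing 0.4% Triton X-100 and 10% horse serum. Rabbit anti-GFP and a NeuN or GFAP antibody from a different species will follow for 12 hours in that solution, starting at 1:1,000. S100β or SOX9 will supplement GFAP's incomplete cortical coverage. Washed sections will receive fluorescent secondaries overnight at 1:1,000 before final washing and mounting.

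**Outcome.** Both arms will share acquisition settings that capture dim astrocytes. We will score antibody signal, with thresholds derived from noncarriers within each arm. For every animal, region and cell type, the outcome will be the double-positive count divided by the total marker-positive count.

**Decision rule.** Retrieval will be used throughout if it increases this proportion, leaves noncarriers blank, and preserves morphology and marker labeling. It will be omitted if it adds nothing, as may happen with light fixation or strong astrocytic expression.

**Limitations.** The evidence is narrow, the mechanism is unconfirmed and the size of any undercount is unknown, so we will assume no correction factor. Unheated material will be retained for native fluorescence and heat-sensitive markers.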